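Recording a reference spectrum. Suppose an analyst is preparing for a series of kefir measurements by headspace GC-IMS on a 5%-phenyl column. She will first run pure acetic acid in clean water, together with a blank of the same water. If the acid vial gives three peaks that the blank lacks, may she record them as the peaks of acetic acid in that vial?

The vial holds only acid and water, which settles the matter. Mistaken identity arises in kefir, where, on one setup, ethyl acetate and diacetyl can supply three acid-like peaks while the acid goes unseen. Laboratories differ in this respect, so the later kefir assignments need a local check with all three standards and assayed samples. Neither aroma compound is present here. She should overlay the blank, assign the three additional peaks to acetic acid, and save their retention and drift times with the instrument settings.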